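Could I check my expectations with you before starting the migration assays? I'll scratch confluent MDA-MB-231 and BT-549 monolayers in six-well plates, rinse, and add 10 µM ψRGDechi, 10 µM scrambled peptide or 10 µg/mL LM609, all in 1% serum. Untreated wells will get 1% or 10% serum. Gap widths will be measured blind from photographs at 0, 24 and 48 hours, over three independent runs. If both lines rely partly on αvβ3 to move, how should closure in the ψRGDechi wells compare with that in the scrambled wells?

The ψRGDechi wells should close more slowly, leaving wider gaps than the scrambled wells in both lines. The peptide antagonises αvβ3, so it should weaken adhesion and traction at the leading edge, though other integrins will keep the cells moving somewhat. Scrambled wells should resemble the untreated 1% serum wells, LM609 should also slow closure, and 10% serum should be fastest.

Could cell division blur that? It should contribute little at 24 hours in 1% serum, which both peptide groups share. I'd expect the clearest comparison then, since controls may have closed by 48 hours. Express closure relative to each well's starting width.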